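Can treating everything alike be unfair? Nanopore researchers form membranes across a tiny hole primed with oil. A mixture containing silicone oil suits pure lipid, but a lipid-polymer blend can leak with it, possibly because leftover oil disturbs the seal. The blend then looks like a poor insulator.

Lung biologists meet something similar when comparing stem-cell-derived cells with primary ones. The helper cells that the primary cultures require erode the derived cells' identity, so identical dishes make them look like worse copies than they are.

The mechanisms differ, but each common setting lies closer to one contestant's needs.

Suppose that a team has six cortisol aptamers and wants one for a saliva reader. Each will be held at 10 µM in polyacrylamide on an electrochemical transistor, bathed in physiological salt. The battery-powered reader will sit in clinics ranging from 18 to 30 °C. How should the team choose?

Here the contestants are aptamers, and the setting most easily shared without thought is the laboratory's temperature. The transistor can detect even uncharged cortisol in so dilute a gel, evidently because refolding DNA alters capacitance. But the signal can disappear or change sign with temperature while binding continues, probably because the unbound DNA starts from a different shape. A single screen could reject a good aptamer or crown one that goes silent in summer.

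Changing the oil rescues a membrane for good, whereas this reader must cope with a range. The team should test three gels per aptamer, plus nonspecific DNA, at a controlled 18, 21, 25, 30 and 35 °C, subtracting a stable blank at each. The winner should respond strongly, with one sign, from 18 to 30 °C. If none does, the reader needs a thermostat set away from the silent region.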